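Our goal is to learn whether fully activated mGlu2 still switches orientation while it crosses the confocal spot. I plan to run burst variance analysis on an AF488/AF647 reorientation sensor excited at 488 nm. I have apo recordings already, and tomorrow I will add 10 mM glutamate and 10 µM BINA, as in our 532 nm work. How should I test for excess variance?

Lower BINA to 1 µM first. At 488 nm, 10 µM adds fluorescent background that hides bursts and contaminates their photon statistics, and subtracting a mean rate fixes neither problem. With your saturating glutamate, 1 µM should retain full reorientation and distinct bursts. Support for that dose is limited, so inspect a protein-free blank and compare active fractions at both doses on your 532 nm sensor. Then divide bursts into windows of n photons and compare the standard deviation of their proximity ratios with the shot-noise value, √[E(1 − E)/n], where E is the mean ratio.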